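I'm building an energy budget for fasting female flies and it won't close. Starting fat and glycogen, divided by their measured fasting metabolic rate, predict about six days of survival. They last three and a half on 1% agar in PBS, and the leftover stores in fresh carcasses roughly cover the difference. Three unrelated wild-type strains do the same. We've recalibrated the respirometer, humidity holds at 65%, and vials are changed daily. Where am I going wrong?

Your budget probably does close, since the leftovers cover the gap. The doubtful assumption is that the flies die from running out of fuel, and I suspect the PBS. At 1× it is roughly 300 mOsm, mostly sodium chloride, and it is all they have to drink. It could kill all three strains early, regardless of humidity or fresh vials. Females can last days longer on 2% agar with only the salts, trace metals and buffer of the holidic (chemically defined) diet, though whether minerals, pH or lower salt is responsible is unclear.

Run siblings on that mineral medium, water agar and your usual PBS, with matched agar concentration and five vials of 20 each. The buffer's acetic acid supplies about 10 kcal/L, so for your budget include a set without it at matched pH. Score two or three times daily and assay fresh carcasses. If the medium is responsible, survival will rise and leftover stores will fall. Then switch to the best calorie-free medium and remeasure metabolic rate on it, because salt may alter both activity and the cost of excretion.

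If neither alternative helps, the next explanation is that some of the measured store is unavailable, such as lipid in retained eggs, or is mobilised too slowly. Assay ovaries separately from the rest of the carcass, or try males, and budget on starting minus residual stores. Also check that your fat assay has a free glycerol blank, since glycerol and eye pigment can inflate colorimetric readings.

Even on the best medium, expect somewhat less than your budget predicts, because starved flies rarely reach zero fat.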